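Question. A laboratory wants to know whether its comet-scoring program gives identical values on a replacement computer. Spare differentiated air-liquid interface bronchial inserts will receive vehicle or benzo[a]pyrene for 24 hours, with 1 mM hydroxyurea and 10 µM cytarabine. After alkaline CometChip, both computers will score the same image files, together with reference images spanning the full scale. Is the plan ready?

Model answer. Variation in staining is no concern, because both computers read the same files.

The vehicle group does receive active drugs, and a control with effects of its own can shrink a treatment difference. Fly researchers face this when an inactivated synaptic blocker slightly alters neuronal branching in the same direction as the working version. These inhibitor concentrations, though tolerated by monolayers, will raise damage in differentiated controls, so a study of benzo[a]pyrene itself should start at 0.25 mM and 2.5 µM.

To mislead, however, that background must enter a comparison of treated with control cells. Here each image is compared with itself, and the computers should agree whatever broke the DNA. The reference images also cover the low end of the scale. The plan is ready: keep the stated concentrations and compare the outputs comet by comet.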